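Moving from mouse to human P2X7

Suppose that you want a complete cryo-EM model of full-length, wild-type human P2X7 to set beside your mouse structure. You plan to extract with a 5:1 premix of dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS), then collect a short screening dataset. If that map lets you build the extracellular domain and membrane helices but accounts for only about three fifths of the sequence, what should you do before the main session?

The usual response is to collect more images and refine them together, but this can just average two populations. Human P2X7 at low CHS can yield one class with the cytoplasmic cap, C-cys anchor and ballast, and another without them that otherwise looks nearly the same. Mouse and rat receptors give complete maps, so their protocols make no allowance for this.

**Check.** Run 3D classification focused on the cytoplasmic region, and examine the sample on a gel. If the protein is cleaved, deal with the proteolysis. If there are enough complete particles, refine those and keep your recipe.

**Remedy.** Intact protein with too few complete particles calls for a fresh extraction at about 17 mM CHS, roughly twice the mouse amount. Although the role of CHS is unproven, this preparation gives maps with the cytoplasmic domain. Your premix provides only about 7 mM at 40 mM DDM, so make a separate stock at roughly 2:1 by weight. Solubilize in 40 mM DDM with about 17 mM CHS Tris salt, then continue with the usual mouse buffers.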